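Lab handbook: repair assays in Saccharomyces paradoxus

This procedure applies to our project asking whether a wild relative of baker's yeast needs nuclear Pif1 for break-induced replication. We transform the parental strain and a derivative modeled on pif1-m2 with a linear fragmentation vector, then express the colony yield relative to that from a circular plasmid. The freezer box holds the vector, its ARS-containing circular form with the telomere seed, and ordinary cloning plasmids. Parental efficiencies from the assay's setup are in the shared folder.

1. Choose a seed-free CEN/ARS control with the vector's marker. Seed-bearing circles need no repair, yet can give no pif1-m2 colonies, making ratios undefined, or inflated when counts are merely low.
2. Pilot both circles in both strains, because the evidence covers only one vector in S. cerevisiae S288C.
3. Give portions of one preparation 100 ng of linear vector or control, so that competence matches.
4. Divide linear colonies by control colonies, correcting each for the fraction plated, to obtain efficiency.
5. Remeasure the parent identically, because switching controls shifts efficiencies and makes stored values incomparable.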